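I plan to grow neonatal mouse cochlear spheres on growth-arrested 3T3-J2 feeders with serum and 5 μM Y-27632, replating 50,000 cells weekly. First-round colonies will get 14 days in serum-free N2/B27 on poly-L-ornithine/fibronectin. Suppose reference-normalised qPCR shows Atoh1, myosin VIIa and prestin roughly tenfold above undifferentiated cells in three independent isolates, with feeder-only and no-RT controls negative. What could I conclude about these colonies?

Feeders, serum and Y-27632 keep epithelial progenitors dividing, and withdrawing them allows differentiation. Atoh1 drives hair cell fate, myosin VIIa marks hair cells, and prestin is associated with outer hair cells. qPCR reports their average expression across the culture, relative to the starting level.

Your controls exclude feeder transcripts and genomic DNA as the source. Hair cells carried over from the dissection are an unlikely explanation, since they do not divide, survive dissociation poorly, and would also contribute to the undifferentiated baseline.

You could therefore conclude that first-round colonies reproducibly contain cells able to turn on a hair cell gene programme under differentiation conditions, as expected of cochlear progenitors. A tenfold rise from a low baseline could reflect a few strongly expressing cells or many weakly expressing ones, so it does not establish mature, functional hair cells. Myosin VIIa and phalloidin staining would show how many cells respond and whether they form bundles, and repeating the assay at later passages would show whether this capacity survives expansion.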